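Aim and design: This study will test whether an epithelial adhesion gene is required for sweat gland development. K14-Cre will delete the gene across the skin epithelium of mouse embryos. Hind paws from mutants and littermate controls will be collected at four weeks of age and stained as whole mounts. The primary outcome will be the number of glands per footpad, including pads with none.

Analysis: Layer specificity matters when a result is assigned to luminal cells using K15-CrePR, which also marks myoepithelial cells in adult mouse sweat glands. Experience with that driver differs among labs, so its users must check their own animals. Our deletion deliberately covers the epithelium that produces both layers, and our outcome concerns whole glands, so that issue does not arise. We will verify deletion, count glands blind to genotype, and average the pads within each mouse. We will then compare genotypes directly, with litter as a blocking factor.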